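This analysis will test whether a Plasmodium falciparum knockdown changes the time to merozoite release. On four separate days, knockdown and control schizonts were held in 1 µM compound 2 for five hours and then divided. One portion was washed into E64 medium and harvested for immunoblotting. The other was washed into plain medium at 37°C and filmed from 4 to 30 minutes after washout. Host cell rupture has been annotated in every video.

A hasty analysis would overstate precision by treating every cell as an independent replicate, and would make a fast line look slower by dropping cells that burst before filming.

A further concern arises when timed cells are exposed to E64, which can roughly double the wait for vacuole rupture and poration and may obscure differences between lines. Reports of this are mixed, so anyone timing treated cells should check against untreated ones. Here, only the immunoblot portion received E64. The filmed cells never encountered it, so we will use their times as recorded.

1. We will measure each rupture from washout.
2. Cells already ruptured in the first frame will count as rupturing at or before 4 minutes.
3. Cells intact at 30 minutes will be censored there, and their fraction will be reported for each line.
4. We will plot cumulative rupture and calculate each line's median for each day.
5. We will report the mean of the four knockdown-minus-control differences with its 95% confidence interval.

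No correction or repeat imaging is needed.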